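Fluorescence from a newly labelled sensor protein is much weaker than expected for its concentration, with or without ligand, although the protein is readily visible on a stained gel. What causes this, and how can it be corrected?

The likeliest causes are poor labelling and quenching. Compare absorbance at the dye's peak and 280 nm, correcting for the dye's contribution, then measure fluorescence in 6 M guanidine alongside free dye.

1. Little dye absorbance indicates poor labelling. Use fresh reagent in tenfold excess, removing thiols before maleimide reactions or Tris before NHS reactions. For translational labelling, check for unlabelled readthrough.
2. Strong brightening in guanidine indicates quenching by tryptophan, another dye or aggregation. Reduce overlabelling, remove aggregates by size exclusion, or move the dye. If ligand increases the signal, keep the construct, since that quenching is useful.
3. If free dye is also dim, check the filters, gain and buffer pH, then replace the dye stock.

If only dilute samples underperform, add 0.01% Tween 20 to limit adsorption.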